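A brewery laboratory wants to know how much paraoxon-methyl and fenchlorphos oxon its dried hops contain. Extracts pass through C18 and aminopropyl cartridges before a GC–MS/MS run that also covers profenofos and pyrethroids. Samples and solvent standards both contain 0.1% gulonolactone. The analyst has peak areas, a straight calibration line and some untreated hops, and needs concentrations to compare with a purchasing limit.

The usual approach divides peak area by the solvent calibration slope, assuming that matrix can only raise an oxon's signal by shielding active sites. Yet in herbal extracts these two oxons can read about half their true level, even with gulonolactone in both solutions. The protectant combined with matrix may cause this, while improving analytes such as profenofos. The evidence comes from one herbal matrix and the mechanism is unproven, so hops need their own check.

Let c be the true concentration and k the solvent slope. Preparation delivers a fraction p of the analyte, and matrix multiplies its response by m. After subtracting unspiked responses, three kinds of solution separate these factors.

- A solvent standard gives A = kc.
- An extract spiked after cleanup gives B = mkc.
- Hops spiked before extraction give C = pmkc.

It follows that the matrix effect is m − 1 = B/A − 1, preparation recovery is p = C/B, and apparent recovery is R = C/A = pm. A sample therefore reads Rc. If m is one half, even perfect preparation reports half the residue. A steady factor cancels out of ion ratios and relative standard deviation (RSD), so neither warns you.

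Because m can depend on the protectant, run A, B and C in triplicate both with and without it, at equivalent concentrations bracketing the limit. Require R of 70–120% and RSD of at most 20% for each analyte under the final conditions.

Low p calls for changing the preparation. Aminopropyl eluted with ethyl acetate is a reasonable start, whereas PSA and bare silica can lose analytes. Low m calls for protectant-free injection, matrix-matched calibration or standard addition. Verify the remedy with an independent spike at the limit, and revalidate every analyte after any protectant change.

Until then, failing analytes are not quantifiable, and measured/R is only an estimate. If R is near one half, hold and requantify hops reading above roughly half the limit.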